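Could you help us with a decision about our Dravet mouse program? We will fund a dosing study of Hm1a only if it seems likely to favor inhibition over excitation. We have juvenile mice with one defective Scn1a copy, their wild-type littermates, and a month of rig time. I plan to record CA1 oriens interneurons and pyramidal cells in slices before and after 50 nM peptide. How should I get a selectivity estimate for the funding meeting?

The natural first move is to compare firing rates during one-second current steps. That could make the peptide look inactive or conceal its effect on excitatory cells. Rates can hold steady while synaptic recruitment changes substantially, probably because somatic current misses dendritic amplification. Base your decision on single-shock spike probability.

1. Prepare angled parasagittal slices to help retain interneuron connections. Use current clamp near −60 mV, no more than 50 pA of holding current, and no synaptic antagonists.
2. Stimulate the Schaffer collaterals, tuning each cell to fire on four to six of ten shocks at 1 Hz. Here, a few extra millivolts have a large effect.
3. Wash in Hm1a and deliver identical shocks. Probability after minus probability before is your main measure.
4. Next, find the intensity that brings firing back to half, and divide it by the baseline intensity. Values below one mean easier recruitment.
5. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Check it before and after with 10 ms somatic pulses at rheobase, remembering that these can miss genotype differences.
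6. Interleave time-matched vehicle recordings, and follow the fiber volley and field EPSP slope to catch altered input.
7. Within each genotype, subtract the mean vehicle change from each cell class's mean drug change. Report the interneuron result minus the pyramidal result, with its uncertainty. Ten trials support only group conclusions.

Expect both classes to respond in wild types, even with inhibition intact. Their pyramidal cells may need only about half as much stimulation, despite NaV1.1 being enriched in interneurons. Mutant interneurons can respond normally while mutant pyramidal cells show no probability increase, so verify selectivity in your own line and let the mutants guide the decision.

Tell the committee that these expectations are untested for high-frequency input. A favorable result would support trying the dosing study, but would not establish seizure protection.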